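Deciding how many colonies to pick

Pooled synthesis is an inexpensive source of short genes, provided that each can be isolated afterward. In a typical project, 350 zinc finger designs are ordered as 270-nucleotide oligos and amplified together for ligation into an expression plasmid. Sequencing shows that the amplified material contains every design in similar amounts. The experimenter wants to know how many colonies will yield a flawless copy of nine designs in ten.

Amplicon counts can overstate recovery by tens of percentage points, because cloning may deplete designs so strongly that extra picking scarcely helps. The effect varies, so measure it. Scrape plates carrying many more colonies than you will pick, sequence their plasmids, and save sister plates for picking.

For N picks, average 1 − (1 − u·p·q)^N over every design. Here p is its scraped frequency, including zeros, while pilot clones supply the pure, readable fraction u and the flawless fraction q. Choose N to reach 90%. If the curve plateaus lower, reclone or resynthesize the missing designs.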